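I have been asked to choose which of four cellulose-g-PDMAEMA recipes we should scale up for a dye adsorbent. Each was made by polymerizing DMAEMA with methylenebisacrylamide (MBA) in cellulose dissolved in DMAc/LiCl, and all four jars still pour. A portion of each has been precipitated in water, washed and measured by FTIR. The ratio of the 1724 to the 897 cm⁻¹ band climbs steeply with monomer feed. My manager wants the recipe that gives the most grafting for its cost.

Before costing anything, I need to know whose ester I am counting. With MBA present, PDMAEMA can form its own crosslinked particles in a liquid that still pours. Water closes cellulose around them, and washing cannot dissolve them. They can raise the ratio tenfold or more, unevenly across recipes, so I might simply select the best microgel producer.

At roughly 30 µm, they can be removed while the cellulose is dissolved. I will bring 10 mL from each jar to 50 mL with DMAc containing 6.6 wt% LiCl, spin at 1,450 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Only then does it go into 500 mL of deionized water. Product and pellet get five days of soaking, with fresh water every two days, followed by vacuum drying.

If the pellets lack cellulose's 897 cm⁻¹ band, I will rank recipes on the filtrate products' I(1724)/I(897) and list microgel mass as a by-product. That index is relative and does not prove bonding, so a cost per gram of graft must wait.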